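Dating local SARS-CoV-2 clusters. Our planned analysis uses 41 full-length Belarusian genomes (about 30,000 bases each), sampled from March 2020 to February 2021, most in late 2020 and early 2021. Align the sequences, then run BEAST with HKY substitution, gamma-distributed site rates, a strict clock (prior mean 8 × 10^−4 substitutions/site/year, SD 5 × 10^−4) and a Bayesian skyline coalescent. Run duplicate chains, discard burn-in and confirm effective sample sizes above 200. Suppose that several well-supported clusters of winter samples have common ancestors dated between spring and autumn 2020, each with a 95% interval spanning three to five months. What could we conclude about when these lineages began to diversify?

My first question is whether eleven months provides enough change to calibrate a clock. At the prior mean, a genome gains about 24 substitutions a year, so early and late samples should differ in root-to-tip distance by roughly 20, well above counting noise. Sparse early sampling weakens that leverage, but the prior also supplies a realistic, broad range for this virus.

I also wonder whether the rate fits these particular lineages, because a rate error would shift all clusters together and would not average out. For an ancestor six months before its samples, a 25% error means roughly one to two months, comparable to the interval half-widths, and BEAST already propagates uncertainty in the overall rate. Moving these ancestors into winter or back into 2019 would generally need a much larger error. Alpha's unusually long stem could strain a strict clock if present, but is unlikely to overturn several clusters.

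I would conclude that the sampled lineages probably began diversifying between spring and autumn 2020, months before their winter sampling, and report each date with its interval. Clusters with overlapping intervals cannot be confidently ordered. These dates describe common ancestors of the sampled genomes, which need not coincide with arrival in Belarus.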